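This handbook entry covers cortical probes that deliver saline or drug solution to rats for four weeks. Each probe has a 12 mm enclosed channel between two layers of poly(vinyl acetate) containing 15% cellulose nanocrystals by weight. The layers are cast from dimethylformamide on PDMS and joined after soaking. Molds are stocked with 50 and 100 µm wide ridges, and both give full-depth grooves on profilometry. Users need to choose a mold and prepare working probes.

Above all, press the dried film while it is still on its mold. Without this, sealing removes about 50–75% of the depth, however good the scan looks.

1. Choose the 50 µm mold, because wet 100 µm channels can collapse in tissue even after pressing. Long-term evidence is sparse, so monitor delivery.
2. Cast both layers and vacuum-dry them at 60 °C for one week to remove solvent.
3. Press each on its PDMS between PTFE sheets at 90 °C for one hour to stabilize it. No pressure is established, so use the lowest that survives practice bonds.
4. Cool and demold. Ease brittle films off with water droplets, then redry them under vacuum at 60 °C for 30 minutes.
5. Soak overnight in deionized water at 20 °C to soften the layers. Align them and bond at 50 °C for 15 minutes.
6. Section a spare probe, since only the bonded height predicts flow.
7. Push air through each submerged probe to reveal leaks and blockages. Accept it only if bubbles appear solely at the outlet.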